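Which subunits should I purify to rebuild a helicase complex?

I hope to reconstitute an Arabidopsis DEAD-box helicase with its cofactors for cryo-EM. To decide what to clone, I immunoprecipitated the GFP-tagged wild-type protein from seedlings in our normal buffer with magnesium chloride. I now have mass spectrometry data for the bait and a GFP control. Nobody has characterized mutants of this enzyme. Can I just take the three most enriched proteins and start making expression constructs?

Such lists record whatever survives washing, and magnesium lets helicases shed partners through ATP turnover, so yours may omit key subunits. Before cloning, repeat the wild-type pull-down with 1 mM EDTA replacing magnesium throughout and no ATP, unless the complex needs divalent metals. This is not widely tested, so run your original buffer alongside. Include magnesium plus ATP or AMP-PNP too, since nucleotide secures some partners and evicts others. Choose confirmed partners recovered under the same condition. Don't assume a motif II E→Q mutant will help, as it can grip RNA yet bind proteins worse.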